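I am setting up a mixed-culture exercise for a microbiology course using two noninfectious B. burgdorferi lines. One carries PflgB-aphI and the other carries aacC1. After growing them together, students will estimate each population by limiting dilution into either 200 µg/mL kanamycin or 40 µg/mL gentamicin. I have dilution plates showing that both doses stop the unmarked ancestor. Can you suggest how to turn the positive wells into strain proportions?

First make sure each medium counts only one line. PflgB-aphI can increase the gentamicin minimum inhibitory concentration (MIC) about fourfold, from 20 to 80 µg/mL. Both lines could therefore grow at 40, inflating the aacC1 estimate. Your ancestor cannot reveal this because it lacks the cassette.

Test each pure line and the ancestor in duplicate twofold series of both drugs. Each well gets 100 µL of drug at twice its final concentration and 100 µL of cells at 20,000/mL. Allow at least four days at 34°C under 5% CO2, then search at least five dark-field views per well. Read color several days afterward. The lowest dose with red medium and no swimmers is the MIC.

Use gentamicin at 80 µg/mL or more, as you would when transforming the aphI line with aacC1. The dose must stop that line and sit well below the aacC1 line's MIC. Its suitability for counting is untested, so check pure cultures at your class's densities and incubation time, including recovery against drug-free medium. Then calculate each titer by most probable number and divide by their sum.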